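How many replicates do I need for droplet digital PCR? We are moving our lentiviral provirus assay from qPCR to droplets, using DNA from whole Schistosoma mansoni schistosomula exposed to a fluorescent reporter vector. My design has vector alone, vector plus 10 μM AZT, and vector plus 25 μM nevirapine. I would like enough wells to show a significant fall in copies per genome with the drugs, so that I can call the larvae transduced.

Change the criterion before choosing the replicate number. All three arms will probably give similar counts even if the vector integrates. Intact schistosomula can retain their full provirus signal under AZT and under nevirapine, which requires no metabolic activation. Drug exclusion or export might explain this, but neither has been tested. Droplets count the extracted DNA more precisely, and cannot change what a drug did in the living worm.

Spend your wells on active, DNase-treated vector versus an equal dose inactivated for two hours at 65°C. Assay early and late cDNA at 24–48 hours, looking for near-background counts in the heated arm.

A positive droplet can also contain unintegrated DNA, so sequence vector–genome junctions as well. Require the vector end and at least 30 uniquely mapped host bases at mapping quality 30, and identify those with the terminal CA of the long terminal repeat directly against host sequence. These junctions, together with a heat-sensitive signal, support transduction.

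The drug evidence is narrow and allows for modest inhibition, which you could explore with any spare wells.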